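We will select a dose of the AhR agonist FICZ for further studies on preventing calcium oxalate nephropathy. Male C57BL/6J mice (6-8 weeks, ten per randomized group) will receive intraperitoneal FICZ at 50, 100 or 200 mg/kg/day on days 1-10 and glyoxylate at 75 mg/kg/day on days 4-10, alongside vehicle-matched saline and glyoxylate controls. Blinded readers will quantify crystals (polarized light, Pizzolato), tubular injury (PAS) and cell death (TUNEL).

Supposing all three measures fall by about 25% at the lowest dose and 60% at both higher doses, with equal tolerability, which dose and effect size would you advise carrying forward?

The choice depends on whether anything besides renal protection could produce that plateau, so consider what goes into the abdomen. FICZ is very poorly water-soluble, and 100 mg/kg is about 2.5 mg per mouse, so some will probably remain as a peritoneal depot. The plateau could therefore reflect limited dissolution as well as saturated AhR signalling. Either way, doubling the dose buys nothing, although the result belongs to that formulation. FICZ is also active at microgram-per-kilogram doses, so confirm the units on the dosing sheet. Any anti-inflammatory or irritant action of the solvent is shared by your vehicle-matched controls.

Could FICZ simply stop glyoxylate from inducing the model? Glyoxylate at 75 mg/kg is roughly 1 mmol/kg, against 0.35 mmol/kg of FICZ at the middle dose, little of it dissolved at any moment. Direct trapping would need to be implausibly efficient to explain a 60% reduction, and should increase at the top dose. Nor is much of this hydrophobic compound likely to reach urine unchanged. Altered oxalate production is possible, and urinary oxalate would help establish the mechanism later, but less deposition after the same challenge is the outcome a prevention study seeks.

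FICZ is also fluorescent and light-sensitive, and its precipitate could be birefringent. However, solvent processing for paraffin sections should remove residual compound, and stray particles would add to crystal counts. Agreement among polarized light, Pizzolato, PAS and TUNEL makes a readout artefact unlikely.

I would carry forward 100 mg/kg/day, with the same formulation, light protection and three-day pretreatment, and expect about a 60% reduction against the glyoxylate-vehicle group. It is the lowest tested dose on the plateau, and the matching result at 200 mg/kg makes it unlikely that you have merely picked a lucky group.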